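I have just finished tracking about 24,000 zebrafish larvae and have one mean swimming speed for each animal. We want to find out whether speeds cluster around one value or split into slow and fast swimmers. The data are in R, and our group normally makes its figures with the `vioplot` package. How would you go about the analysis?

The natural first move is to draw the default violin and count its bulges, but one bulge would leave your question open. That function can conceal two equal groups some 2.5 within-group standard deviations apart, even in samples this large. Excess smoothing is the probable cause.

Base your answer on `diptest::dip.test(speed)`, using unrounded speeds. A small p-value argues against one mode even when the violin looks seamless. Make the figure with `DataVisualizations::MDplot`, and cross-check its peaks against a narrow-binned histogram, since it can exaggerate minor bumps.

Then superimpose a normal curve whose mean is your median and whose standard deviation is IQR/1.349. If your data have shoulders or a flatter crown, a mixture is possible but unproven.

Detection limits are only roughly known and worsen with unequal groups, so measure your own. Generate 24,000 speeds from one group, and from two groups 2 to 3 standard deviations apart, testing about 100 datasets per setting. Report your functions, and word a negative finding as "no evidence of multimodality" alongside the gap you could have resolved.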